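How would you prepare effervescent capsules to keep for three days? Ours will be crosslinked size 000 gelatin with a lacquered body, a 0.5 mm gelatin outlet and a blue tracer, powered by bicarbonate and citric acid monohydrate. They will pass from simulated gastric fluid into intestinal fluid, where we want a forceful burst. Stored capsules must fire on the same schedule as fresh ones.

You need to restrain a reaction that must later outrun the soaking of its own seal. Wherever wetting erodes a seal's strength, buying stability with a slower reaction tends to lower the pressure at which it opens.

Dry assembly air alone preserves pressure for a few days, but firing slows, so your schedule calls for drying the acid too. That removes water which helps drive gas production. With a bare outlet, expect to lose about 60% of the burst pressure, probably because the gelatin degrades during the delay. You could end up with capsules that are reproducible and too weak.

So protect the outlet while pressure accumulates. Vacuum-dry the acid at 55 °C for three nights, and assemble and foil-pouch at 15–19% relative humidity. Replace the lacquer beside the powder with a more water-permeable polyurethane. Before filling, dip body and outlet three times, drying after each coat, in a 7% ethanol solution of an enteric polymer that dissolves above pH 5.5, since the polyurethane doesn't help alone. Allow 30 minutes in gastric fluid and then transfer promptly, as shells can rupture after about an hour there.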